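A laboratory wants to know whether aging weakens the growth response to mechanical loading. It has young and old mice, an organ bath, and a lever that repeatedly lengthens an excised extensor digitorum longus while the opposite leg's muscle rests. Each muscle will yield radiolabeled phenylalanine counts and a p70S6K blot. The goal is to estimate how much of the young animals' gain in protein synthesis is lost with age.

The age effect is a difference between two gains, each equal to stretched minus resting incorporation. Incorporation requires translation, which depends on the bath as well as mTOR activation. In Krebs-Henseleit buffer, even with glucose and 1× MEM amino acids, stretch can raise phosphorylation without measurably raising synthesis. Both gains could then approach zero, hiding any age effect despite convincing blots.

Therefore, incubate both groups in high-glucose DMEM (25 mM), which supports the response. Because this rests on limited evidence, first establish that stretch increases incorporation in young muscles.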